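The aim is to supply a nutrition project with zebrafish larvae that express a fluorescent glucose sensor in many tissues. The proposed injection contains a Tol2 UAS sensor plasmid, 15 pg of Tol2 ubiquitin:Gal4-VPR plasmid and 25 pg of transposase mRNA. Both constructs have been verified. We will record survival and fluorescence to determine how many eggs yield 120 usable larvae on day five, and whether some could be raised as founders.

The driver will be replaced with QF-VPR, and the sensor moved under QUAS, before yield is estimated. With VPR expressed everywhere through Tol2, the Gal4 DNA-binding domain is expected to leave virtually no survivors at 15 pg, whereas most embryos tolerate the QF version. Larger batches cannot compensate for a yield near zero.

Evidence for this ranking comes mainly from one laboratory, so the dose will be set locally. We will test 1, 3, 7.5 and 15 pg, each in about 100 embryos drawn from three clutches. Every dose will include transposase, since omitting it can hide toxicity. Controls will receive transposase alone or a frameshifted driver with transposase. If both stay healthy, excess losses will be attributed to expression of the driver.

Larvae will be classed daily as normal, deformed or dead through day five, and sensor function will be checked. The egg requirement will be 120 divided by the healthy, sensor-positive fraction of those injected, plus 20 percent.

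Founders will be made with a heat-shock driver, because ubiquitous QF-VPR lines are hard to recover and may express weakly.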